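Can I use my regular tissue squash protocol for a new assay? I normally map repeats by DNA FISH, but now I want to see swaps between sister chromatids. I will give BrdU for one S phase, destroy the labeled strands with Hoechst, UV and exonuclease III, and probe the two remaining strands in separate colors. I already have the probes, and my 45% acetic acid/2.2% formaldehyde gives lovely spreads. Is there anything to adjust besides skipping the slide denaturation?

Yes, you need a gentler fixative. **Use 13% acetic acid/4% formaldehyde for 4–5 minutes**, then squash as you always do. You can make 1 mL from 250 µL of 16% formaldehyde, 130 µL of glacial acetic acid and 620 µL of water.

Your current mix is fine for mapping, since you melt all the DNA anyway. Your new assay, CO-FISH, needs the target to stay double-stranded unless a BrdU strand has been removed. With 45% acid, even a quick fix can give you hybridization with no BrdU present. Presumably the acid nicks the DNA and the enzyme then chews back whichever strand was hit. Your spreads could look beautiful while showing false swaps or disguising real ones.

Put some tissue that has never seen BrdU through your first run, including the UV and digestion. You want essentially no signal from it. If you get spots, suspect the fixative first and step the acid down, making sure you can still read the chromosomes. Treat 13% as a starting point, since it reflects hands-on use in fly testes and is not an established optimum.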